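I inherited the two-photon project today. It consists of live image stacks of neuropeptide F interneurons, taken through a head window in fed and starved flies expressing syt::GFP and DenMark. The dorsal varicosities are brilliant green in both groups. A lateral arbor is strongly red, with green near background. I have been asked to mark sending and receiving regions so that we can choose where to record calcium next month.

These pictures arise because a tagged protein is sorted into vesicles, and I see wherever enough of it accumulates. My cells may have two pools, with peptide in dense-core vesicles and classical transmitter in small clear ones. If syt::GFP mostly accompanies the peptide, the lateral arbor could make synapses and still look dark in either feeding state. The dorsal brilliance cannot reassure me, since it may come from the other pool entirely.

First, I need membrane-labeled single-cell clones to establish which branches belong together. Overlapping cells could imitate a mixed arbor.

Second, and most important, I will image nsyb::GFP, then fix brains from both reporter lines and stain for neuropeptide F. I will compare these labels with DenMark region by region. Dscam17.1::GFP could corroborate the dendritic pattern, but GFP::shal2 might miss thin twigs.

Third, I will judge input, synaptic output and peptide release independently. DenMark plus nsyb::GFP without peptide suggests two-way synaptic traffic. Everything together suggests peptide release too. Peptide-filled varicosities without DenMark suggest secretion, often away from synapses. DenMark alone suggests input once I have tried both reporters. A faint, smooth glow along the primary neurite is probably transport.

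Fourth, I will take ambiguous regions to serial-section immunogold electron microscopy. I need clustered clear vesicles or a dense bar opposite a postsynaptic thickening, and should not insist on T-bars. I must sample between varicosities and remember that peptide-poor profiles may go unlabeled. If our antibody fails, I can express a peptide with a proven antibody, provided its native projections are distinguishable. To catch exocytosis, I can incubate in 0.4% tannic acid for 30 minutes before fixation.

The vesicle preferences are only inferred, and from one cell class, so this arbor might really just receive. Today I will mark its output as unresolved and keep it on the recording list.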